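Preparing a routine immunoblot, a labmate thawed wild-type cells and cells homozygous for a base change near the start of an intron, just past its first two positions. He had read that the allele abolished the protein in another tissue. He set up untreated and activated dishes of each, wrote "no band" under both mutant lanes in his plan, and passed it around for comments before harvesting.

Add validated deletion cells of the same type to the membrane, and let them be the expected blank. The plan currently treats absence in one tissue as a permanent feature of the allele. Yet the coding sequence is untouched and the donor site may work part of the time, so these cells could make protein that went undetected elsewhere. Both mutant entries should read "band expected, possibly reduced."

He should load all three genotypes, untreated and activated, and use an antibody to total protein. If the band disappears only in the deletion, the mutant has residual protein, and work requiring complete absence belongs in the deletion. If it appears throughout, he should question the antibody's specificity.

A band at the usual height would not prove that the protein is intact or functional. An in-frame skip removes about 0.11 kDa per codon, so a short one is easily missed in a large protein. His original prediction becomes appropriate only after absence has been confirmed in this cell type with his antibody.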